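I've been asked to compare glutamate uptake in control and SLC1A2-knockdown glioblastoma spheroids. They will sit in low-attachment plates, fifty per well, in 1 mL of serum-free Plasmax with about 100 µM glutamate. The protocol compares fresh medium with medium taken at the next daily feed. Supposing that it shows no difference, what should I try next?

I'd have just two points, a day apart. Anything that leads and then stalls can be overtaken or matched in between. Arabidopsis buds can do this: the dominant one stops, nobody knows why, and the other grows until their lengths hide the contest.

My controls could stall for lack of glutamate while the knockdowns finish theirs. I'd wrongly call the transporter dispensable.

Patient-derived monolayers can strip this medium of glutamate in roughly 3 hours, leaving 21 near zero, so the overnight loss only measures supply. Labs disagree, and spheroids may differ, so I need to check. Before changing the knockdown, I'll sample at 0, 0.5, 1, 2, 3, 6 and 24 hours, subtract cell-free changes, and compare initial slopes per mg of protein.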